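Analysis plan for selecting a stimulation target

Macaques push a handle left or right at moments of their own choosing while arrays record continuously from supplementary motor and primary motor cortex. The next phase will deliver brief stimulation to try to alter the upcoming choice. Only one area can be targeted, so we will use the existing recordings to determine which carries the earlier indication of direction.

Selection will rest on forward prediction. We will sample past-only windows at fixed intervals across all waiting periods and label them left, right or no push within several horizons. For each area, we will compute the held-out reduction in log loss relative to a model without neural activity, preserving class frequencies and scoring direction separately from timing. We will prefer the area that forecasts direction further ahead.

Movement-aligned onsets will not decide the target. Alignment omits states that led to no push, and an area whose activity relaxes more slowly can decode earlier while forecasting nothing. Label permutation misses this because the chosen epochs do differ.

For each area, we will fit a state transition matrix at step Δt and report the relaxation time τ = −Δt/ln|λ|, where λ is the eigenvalue second largest in magnitude. Aligned curves will be compared with simulations of those dynamics, in which an independent, rate-matched gate triggers pushes from direction-associated states. A reproduced ramp will not count as early commitment.

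Because support for this approach is theoretical, we will confirm the ranking on reserved sessions.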